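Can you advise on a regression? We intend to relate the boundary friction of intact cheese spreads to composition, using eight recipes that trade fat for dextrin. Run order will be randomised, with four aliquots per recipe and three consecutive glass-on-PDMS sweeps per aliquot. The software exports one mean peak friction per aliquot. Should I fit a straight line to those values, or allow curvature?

Instrument drift masquerading as a composition effect is the familiar danger, and your random order guards against it.

What concerns me is that the exported number blends an initial reading with readings of something already tested. If testing changes specimens, and their susceptibility follows your predictor, the change enters the fitted relationship. No choice of model can remove it from the blended values.

Here the predictor is fat replacement, and the change is probably coalescence of droplets into a slippery film. Full-fat spreads tend to lose more friction between sweeps than dextrin-rich ones. The fatty end of your series would be pulled down most, tilting the line and possibly creating a bend that you would credit to the intact products.

Export the sweeps individually. Make sure that every aliquot is freshly loaded, rested for the same time and never run in, then build each recipe's Stribeck curve from its four first sweeps. Regress the first-sweep peaks on composition, and let those residuals tell you whether curvature is needed. Average second and third sweeps separately, and analyse the fractional drop from first to third peak as its own response, describing shear stability.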